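Ammonium acetate and cyanoborohydride turn the ketones in river organic matter into amines that a mass spectrometer can pick out. What strikes me in my reading is that a large excess labels almost as poorly as too little, and nobody knows why. A weak spectrum doesn't tell the chemist which way to move.

Certain peptide fibres, which light polymerises to strengthen gels, set a similar trap. They need to assemble first, but removing their charge to make them assemble harder can reduce polymerisation, probably by packing them wrongly.

In each case, having gone too far looks like not having gone far enough. That bears on my next job.

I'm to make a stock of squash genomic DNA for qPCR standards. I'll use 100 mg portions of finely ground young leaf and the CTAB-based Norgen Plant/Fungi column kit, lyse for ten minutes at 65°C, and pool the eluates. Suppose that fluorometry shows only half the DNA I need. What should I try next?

Again I would have low output from a strongly driven step, with no way to tell which side of the optimum I was on. Heat is my counterpart to reagent dose or forced assembly, and eluted DNA is my product. Only the pattern carries over. Here the suggestion is that hot buffer dissolves polysaccharides that impair binding to silica. If I diagnosed incomplete lysis and heated for longer, I could use up leaves and columns while keeping the source of the loss.

The thing to try is removing the heat, since this kit recovers roughly threefold more from young squash leaves at room temperature. That gain can't be assumed for grasses or SDS-based kits, where I'd still start at 65°C. I'll split spare powders equally, add 500 µL Lysis Buffer L and 1 µL RNase A to each portion, and compare ten minutes at 25°C with ten at 65°C. The unheated portions should give more DNA, and probably a better A260/A230. If they do, I'll make the whole stock that way.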